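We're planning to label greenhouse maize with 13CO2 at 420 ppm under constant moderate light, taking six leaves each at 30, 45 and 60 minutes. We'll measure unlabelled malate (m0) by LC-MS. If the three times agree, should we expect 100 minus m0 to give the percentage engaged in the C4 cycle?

You would be converting an entire loss into one process, and other routes of loss would enlarge the answer. Drug disappearance from liver preparations can overstate metabolism in this way, since some drug goes missing without being metabolised, for uncertain reasons.

Your unlabelled malate probably also disappears through slow labelling of non-photosynthetic pools. If these have filled by 30 minutes, all three times will agree and still exaggerate the cycle's share.

So expect an upper bound. Add replicates at 0, 5, 10 and 20 s and measure aspartate too, since it is almost wholly photosynthetic. Regress malate m0 (%) on aspartate m0 (%) across those individual samples, and subtract the intercept from 100. Experience differs among labs and the gap may be small, so compare both estimates in your maize.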